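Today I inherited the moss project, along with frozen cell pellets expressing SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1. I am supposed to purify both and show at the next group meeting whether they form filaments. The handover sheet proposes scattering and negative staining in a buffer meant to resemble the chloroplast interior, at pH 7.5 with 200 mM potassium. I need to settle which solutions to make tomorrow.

What stands out is the species, because these Physcomitrella isoforms aggregate near pH 7 and in higher salt. Mimicking the stroma would probably cost me the preparation. I will lyse in glycine at pH 9.5, remove the tags, and assemble in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Sodium inhibits them, so I must titrate with KOH. As the supporting evidence is slim, I will examine 7.5 µM protein with and without 5 mM GTP, believing the scattering only if filaments require the nucleotide.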